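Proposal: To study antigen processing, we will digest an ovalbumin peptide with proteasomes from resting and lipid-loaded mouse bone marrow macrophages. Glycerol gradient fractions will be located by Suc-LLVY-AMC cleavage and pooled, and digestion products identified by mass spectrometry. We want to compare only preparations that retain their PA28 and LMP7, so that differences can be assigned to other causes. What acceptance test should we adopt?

Review: It will be tempting to let the assay that finds the complexes also certify their contents. Yet a simple reaction that many versions of a complex can perform may say little about which version is present, even when they differ on a more demanding task.

The reporter peak can be almost unaffected by PA28 loss, perhaps because 19S activation continues, although PA28 can alter peptide processing. When β5 substitutes for LMP7, accounts conflict over whether reporter cleavage weakens, stays put or strengthens, and the discrepancy remains unresolved. You could admit a depleted preparation and credit its altered products to some new effect of lipid.

Acceptance should rest on blots for both proteins, since normal cleavage guarantees neither. Probe every lysate for PA28β and LMP7, and probe the pools too, as PA28 in lysate need not be docked. Require bands comparable to resting controls. Findings elsewhere are mixed, so first carry wild-type, PA28-deficient and LMP7-deficient macrophages through your own purification, and establish whether, and which way, each loss shifts activity before adding any activity criterion.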